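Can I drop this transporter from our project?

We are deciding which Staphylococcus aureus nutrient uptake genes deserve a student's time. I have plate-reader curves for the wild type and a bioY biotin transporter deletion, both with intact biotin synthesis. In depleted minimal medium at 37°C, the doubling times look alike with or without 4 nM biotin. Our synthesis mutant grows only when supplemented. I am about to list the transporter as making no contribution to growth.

Keep it for now. To see what losing uptake costs, you need conditions in which the wild type gains something from supplied biotin. At 37°C its own synthesis may be sufficient, so your curves would look alike whether or not the transporter matters elsewhere.

Repeat the comparison at 30°C, where biotin can make the wild type grow roughly one and a half times as fast. Your synthesis mutant already vouches for the medium, so change the temperature before trying longer starvation.

Wash both strains, dilute to OD600 0.0001 and grow each with no biotin and with 4 nM for about 40 hours. Fit ln(blank-corrected OD) against time in exponential phase. The slope is the growth rate, and ln2/slope is the doubling time.

First confirm the wild-type benefit in independent runs, because it has not appeared in every lab. Then compare the supplemented-to-unsupplemented rate ratios. A smaller ratio in the deletion supports a role for the transporter. If the wild type still gains nothing, try other temperatures before ranking the gene, and state the conditions beside your verdict.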